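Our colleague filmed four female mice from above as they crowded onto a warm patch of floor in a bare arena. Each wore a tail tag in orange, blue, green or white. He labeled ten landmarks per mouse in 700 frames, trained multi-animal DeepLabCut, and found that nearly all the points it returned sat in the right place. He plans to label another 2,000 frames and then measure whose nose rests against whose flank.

His check covers only the points that were returned. Multi-animal mode must assemble detections into bodies and link them over time, and in a huddle it drops points and swaps identities. Those are the moments he wants to measure, and further labeling is unlikely to recover much.

He should use the tags instead. Create a single-animal project (`multianimal=False`) with 40 body parts, one for each mouse and landmark: `orange_nose`, `blue_nose`, and so on. Keep skeleton links within each mouse, transfer the existing labels according to tag color, make sure huddles are well represented, and retrain. This network predicts every named point in every frame, with identity already attached.

He should then hand-label unseen huddled and scattered scenes and score both models by correct points divided by all hand-labeled points. A correct point has the right mouse and landmark and falls within his distance tolerance. Support for this approach is limited, so that score should decide. He should also count misplacements, wrong landmarks and wrong identities separately, since the first two may rise.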